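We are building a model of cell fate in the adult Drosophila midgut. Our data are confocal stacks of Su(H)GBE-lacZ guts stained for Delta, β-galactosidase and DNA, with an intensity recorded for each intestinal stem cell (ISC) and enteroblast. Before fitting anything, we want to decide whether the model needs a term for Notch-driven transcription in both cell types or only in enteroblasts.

A cell's measured intensity arises when Notch drives a reporter, β-galactosidase accumulates, and staining adds background. Write this as

I = B + S + C + R(N),

where B is background, S is spillover from neighbours, C is Notch-independent expression, and R(N) is the reporter's response to Notch activity N.

Your decision depends on whether N exceeds zero in ISCs. With Su(H)GBE-lacZ, R is undetectable at their low activity, so weak signalling and absent signalling give the same image. Subtraction cannot recover the difference, and you would wrongly drop the term.

The essential step is therefore to change R. Collect new images with E(spl)mβ-lacZ, which is generally expressed weakly in ISCs and strongly in enteroblasts. Then address the other terms.

1. Assign identity independently of I. ISCs are small and Delta-positive, while enteroblasts are their Delta-negative neighbours marked by esg-driven GFP.
2. Keep I within range. Choose settings that separate ISCs from reporter-free cells, adding a lower, cross-calibrated exposure if enteroblasts saturate.
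3. Reduce S by averaging inside eroded three-dimensional masks.
4. Remove B by subtracting the median of matching reporter-free cells from each cell's mean. This leaves approximately C + R(N).
5. Test C by expressing Notch RNAi with esg-Gal4 and temperature-sensitive Gal80, shifting adults from 18°C to 29°C for up to a week. Match controls for temperature and reporter dosage. If ISCs approach background, C is small.
6. Knockdown also removes bright enteroblasts, and hence S. Confirm that normal ISCs without bright neighbours carry signal.

Plot continuous values for both types beside the controls. If the checks hold, retain a Notch term in both, with a smaller one in ISCs. The evidence is qualitative, and R is not known to be linear, so explore a range of activity ratios in the model instead of fixing one from brightness.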